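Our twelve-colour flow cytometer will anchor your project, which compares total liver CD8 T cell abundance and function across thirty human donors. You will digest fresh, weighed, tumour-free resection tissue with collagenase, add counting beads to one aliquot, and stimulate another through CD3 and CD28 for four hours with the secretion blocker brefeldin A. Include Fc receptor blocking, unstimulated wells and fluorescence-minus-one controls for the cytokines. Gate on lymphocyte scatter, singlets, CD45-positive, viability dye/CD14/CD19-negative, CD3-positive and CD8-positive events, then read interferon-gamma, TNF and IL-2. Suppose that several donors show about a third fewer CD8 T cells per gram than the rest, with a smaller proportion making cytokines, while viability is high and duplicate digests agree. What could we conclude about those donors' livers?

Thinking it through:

Fewer cells per gram could reflect poor recovery. High viability and matching duplicates argue against cell death or erratic digestion, and beads correct for the volume acquired. Fibrotic tissue could release fewer cells reproducibly, so counts describe recoverable cells, but that alone would not readily explain a smaller responding fraction. Four hours of stimulation is adequate for these cytokines, and the controls cover background and gate placement.

The exclusion channel could lower both measurements together, because it assumes that no T cell carries CD14. Liver T cells live beside CD14-bearing macrophages, and T cells take membrane fragments from cells they contact. CD14 sits in the outer membrane leaflet on a lipid anchor and can travel with those fragments. A genuine CD8 T cell could therefore stain for it and be discarded with monocytes and dead cells, though labs differ on how common such cells are in liver. Fc blocking would not prevent this specific staining, and duplicate digests would repeat the loss.

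Such losses would probably be selective, since activated cells in close contact with macrophages are the likeliest to acquire membrane and may be especially ready to make cytokines. For illustration, take 100 CD8 cells, of which 40 respond. If 33 carry CD14 and 20 of those respond, the gate retains 67 cells with 20 responders. Abundance falls by a third and the responding fraction drops from 40% to 30%, although the total population is unchanged. With all three exclusion markers in one channel, those cells would be hard to identify afterwards.

The supportable conclusion is only that these donors yield fewer CD14-negative CD8 T cells, with a smaller share responding. Their livers may have normal total abundance and function. Exclusion is a credible risk, although its size is uncertain. Give CD14 its own detector, so that counts and cytokines include live CD3-positive, CD8-positive cells carrying it, and image a sample of those events to confirm that they are single T cells before calling any liver deficient.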